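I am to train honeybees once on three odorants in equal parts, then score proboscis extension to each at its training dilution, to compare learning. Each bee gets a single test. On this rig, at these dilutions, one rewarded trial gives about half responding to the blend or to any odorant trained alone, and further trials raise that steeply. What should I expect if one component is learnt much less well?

Extinction is the obvious worry, but no bee is tested twice.

I pause longer over scoring yes or no at training strength. An outcome already at its limit can ignore a large drop in its cause. Filtered oyster extract, for instance, can lose most of its virus and remain about as lethal, probably because the remainder is ample. Well-trained bees likewise answer poorly learnt components, probably through a ceiling, and differences may emerge only tenfold below the weakest training concentration.

That requires a response with no room to move, however. Mine sits near half and changes with the amount of training, so it is already sensitive to memory strength. I expect a much weaker memory to give fewer responders. I will test at the training dilutions as planned, and report each proportion with its confidence interval.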